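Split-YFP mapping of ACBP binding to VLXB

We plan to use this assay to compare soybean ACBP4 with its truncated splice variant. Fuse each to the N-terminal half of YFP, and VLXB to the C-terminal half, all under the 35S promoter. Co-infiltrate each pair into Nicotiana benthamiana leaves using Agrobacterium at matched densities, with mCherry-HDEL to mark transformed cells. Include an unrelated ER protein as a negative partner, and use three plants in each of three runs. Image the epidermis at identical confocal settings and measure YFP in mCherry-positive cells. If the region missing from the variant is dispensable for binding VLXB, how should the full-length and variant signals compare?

Your signal will report how many YFP halves have met and folded together. That depends on binding, but also on protein abundance and proximity, and the assembled fluorophore is essentially irreversible.

Could you see fluorescence with no binding at all? Strong 35S expression can drive chance assembly, particularly with a partner concentrated on the ER. Your unrelated ER protein measures that background, provided it accumulates comparably and its YFP half faces the cytosol. Chance encounters would make it about as bright as the test pairs, so a clear excess over it supports association.

Could the variant bind but stay dark? mCherry-HDEL marks transformation without reporting fusion abundance, so an unstable variant could mimic lost binding. However, it would need to be severalfold scarcer to push a strong signal towards background, and nothing here points to that. Expressing its coding sequence in frame with the tag largely avoids the nonsense-mediated decay that a native splice transcript might suffer. Irreversible trapping also tends to compress modest differences. An immunoblot would matter mainly if the variant came out dim, before you blamed the missing region.

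If that region is dispensable, expect full-length ACBP4 and the variant to give broadly similar YFP signals in mCherry-positive cells, both clearly above the negative partner. Small differences could reflect expression or tag geometry. Similar brightness would show that the variant still associates with VLXB, though it would not establish equal affinity.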